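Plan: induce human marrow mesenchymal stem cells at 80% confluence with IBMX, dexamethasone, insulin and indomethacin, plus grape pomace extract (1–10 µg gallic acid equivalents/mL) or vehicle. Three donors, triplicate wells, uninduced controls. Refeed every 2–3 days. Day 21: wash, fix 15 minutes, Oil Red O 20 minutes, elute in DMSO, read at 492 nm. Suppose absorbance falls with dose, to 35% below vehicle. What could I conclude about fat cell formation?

I start with what the absorbance measures, which is dye held in neutral lipid across the whole well. Fewer adipocytes, less lipid in each, or fewer cells overall would all lower it.

Could cell death produce this with differentiation untouched? I would need to lose roughly a third of the lipid-bearing cells. The doses correspond to about 6–60 µM gallic acid, spread across mixed phenolics. Some peroxide could form in the medium at the top dose, but dense stromal cultures, assuming the usual serum, are fairly tolerant. Loss on that scale seems the less likely explanation, and it should leave a visibly thinner layer, whereas inhibition would leave an intact layer with fewer or smaller droplets.

I also wonder about grape pigments absorbing at 492 nm. Washing should remove most of them, and any residue would add absorbance, so it cannot explain a fall.

I would conclude that the extract most likely inhibits adipogenic lipid accumulation in a dose-dependent way, by up to 35% per well. That need not mean 35% fewer fat cells, since each may simply store less. Before eluting, I would photograph the wells and count nuclei and droplet-bearing cells, which separates those possibilities and confirms that cell number held up.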